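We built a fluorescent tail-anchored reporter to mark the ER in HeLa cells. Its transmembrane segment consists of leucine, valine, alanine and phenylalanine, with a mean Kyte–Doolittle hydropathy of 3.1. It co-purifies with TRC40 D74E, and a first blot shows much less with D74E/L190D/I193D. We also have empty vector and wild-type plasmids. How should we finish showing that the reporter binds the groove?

Divide the reporter signal by the bait signal in each eluate, and compare the triple mutant with D74E. A reproducible drop supports ordinary groove binding, and your existing constructs are enough to show it.

The aspartate mutant can mislead when a transmembrane segment has a central histidine, as in golgin-84, CASP and giantin. Such proteins can remain bound, possibly through the added negative patch, and a lysine mutant is then needed to interpret their retention. Your segment contains only nonpolar residues, and its binding appears to fall, so the usual reading applies.

1. Express empty vector, wild type, D74E and D74E/L190D/I193D alongside the reporter in independent replicates. Empty vector shows background, and wild type shows how much the trap increases capture.

2. Prepare cytosol by ultracentrifugation and immunoprecipitate without detergent or crosslinker. This removes membranes while preserving soluble complexes.

3. Blot inputs and eluates for reporter and bait within the linear range. Check that reporter expression is comparable and both mutant baits are soluble.

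4. Calculate reporter divided by bait for the triple mutant, then divide that by the same ratio for D74E. Values consistently well below one support groove binding.

5. Image the cells. Expect the reporter to become more diffuse with D74E and to return at least partly to the ER with the triple mutant. Use digitonin washout to test whether the diffuse pool is cytosolic.

6. If you also want to know whether the reporter needs the pathway, deplete TRC40 and WRB together and measure its level. An unchanged level would suggest backup routes and would leave the binding conclusion intact.

If the pull-downs and images agree, report that trapping depends on the hydrophobic groove. Co-purification alone does not establish that the complex is a targeting intermediate.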